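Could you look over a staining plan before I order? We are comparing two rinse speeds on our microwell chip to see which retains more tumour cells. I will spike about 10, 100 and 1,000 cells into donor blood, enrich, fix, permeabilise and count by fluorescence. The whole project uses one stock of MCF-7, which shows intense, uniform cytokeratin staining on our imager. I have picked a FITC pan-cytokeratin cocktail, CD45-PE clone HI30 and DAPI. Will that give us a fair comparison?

Yes, order that panel. Directly labelled cocktails undercount when cells contain so little cytokeratin that the bound dye barely exceeds background. Such cells need unlabelled primaries and a bright secondary. Your only target already stains intensely and uniformly, so amplification is unlikely to change your counts.

1. Block Fc receptors, then apply the cocktail, CD45-PE and DAPI together, starting with the suppliers' concentrations and times. HI30 is suitable because there is no anti-mouse secondary to bind it.
2. Wash three times.
3. Set exposures and thresholds on MCF-7 and unspiked donor cells, and hold them constant for both rinse speeds.
4. Count nucleated cells that are positive for cytokeratin and negative for CD45.
5. Calculate percentage recovery as 100 × detected / spiked. Run replicates at each spike level, check linearity, and compare the speeds.

Use the same donor blood and enrichment procedure for both conditions so that upstream losses are comparable. The recoveries you obtain will apply to this line, which is all your rinse comparison requires.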